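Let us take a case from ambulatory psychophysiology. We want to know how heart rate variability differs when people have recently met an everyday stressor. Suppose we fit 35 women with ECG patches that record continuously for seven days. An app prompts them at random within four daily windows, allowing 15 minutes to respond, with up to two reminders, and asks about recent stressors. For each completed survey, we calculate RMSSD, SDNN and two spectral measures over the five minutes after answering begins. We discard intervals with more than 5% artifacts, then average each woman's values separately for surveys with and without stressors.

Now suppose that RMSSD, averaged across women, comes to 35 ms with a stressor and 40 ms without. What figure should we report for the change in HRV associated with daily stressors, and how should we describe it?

The signal passes from heartbeat to continuous recording, to a survey-selected window, through artifact screening, and into each woman's two averages.

The first loss occurs at selection, because a stressed or busy woman may skip a prompt. Reminders and the 15-minute allowance reduce this, and a recent stressor can still be reported after it has passed. Losses common to both categories largely cancel. Erasing the gap would require, for illustration, a fifth of stressor windows to be missing and to average 60 ms. That is implausible, since missed stressful moments would more likely have low RMSSD, making the observed gap somewhat conservative. The continuous ECG allows this to be checked at unanswered prompts.

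Artifact screening next removes mainly movement-heavy windows, under the same rule for both categories, and is unlikely to create a 5 ms gap. Averaging then gives each woman equal weight but leaves behind posture and time of day, so the result is an association.

The figure to report is 5 ms lower RMSSD, or 12.5% below the 40 ms no-stressor mean, with the paired confidence interval, using women who contributed both survey types. It is a within-person difference at completed surveys following reported stressors, consistent with lower vagal modulation.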